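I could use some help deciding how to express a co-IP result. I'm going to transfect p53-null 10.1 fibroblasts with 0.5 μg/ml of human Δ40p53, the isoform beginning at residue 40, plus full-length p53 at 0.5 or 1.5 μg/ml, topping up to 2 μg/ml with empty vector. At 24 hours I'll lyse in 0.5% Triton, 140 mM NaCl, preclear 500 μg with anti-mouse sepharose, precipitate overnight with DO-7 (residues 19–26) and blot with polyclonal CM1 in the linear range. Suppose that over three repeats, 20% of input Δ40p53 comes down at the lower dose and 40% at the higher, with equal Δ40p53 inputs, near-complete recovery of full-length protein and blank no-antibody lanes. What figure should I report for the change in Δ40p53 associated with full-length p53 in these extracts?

Let's write 40 over 20, imagine that ratio proves wrong, and work backwards. Blank no-antibody lanes exclude sticking to beads, but they can't reveal anything caused by DO-7 itself.

Could DO-7 capture Δ40p53 directly? If ten points of each recovery arose that way, our true change would be threefold. But its epitope is residues 19–26, and this protein starts at 40. The binding site is absent, so capture on that scale is implausible. The tetramerisation domain remains, giving us the expected route through full-length p53.

Could complexes rearrange overnight? Some exchange is possible, and our controls wouldn't see it. That would matter for a claim about exact occupancy in living cells, but we're describing association in extracts. With equal Δ40p53 inputs, linear detection and near-complete recovery of full-length protein at both doses, the percentages are directly comparable.

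We can report a twofold increase in Δ40p53 co-precipitating with full-length p53, from 20% to 40% of input, or 20 percentage points, for a threefold increase in full-length plasmid.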